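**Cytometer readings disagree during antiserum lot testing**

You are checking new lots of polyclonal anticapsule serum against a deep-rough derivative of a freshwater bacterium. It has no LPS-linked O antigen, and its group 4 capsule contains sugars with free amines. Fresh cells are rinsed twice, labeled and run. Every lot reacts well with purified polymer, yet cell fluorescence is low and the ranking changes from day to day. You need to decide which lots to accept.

**Likely cause:** The test cells may be shedding capsule during rinsing and labeling, leaving a different amount of antigen in every tube. Do not reject a lot or declare the cells unencapsulated on these readings.

**Remedy:** Make fixation the first treatment after harvest. Spin the culture down gently and, without rinsing, disperse it to 2 × 10^7 cells/mL in PBS plus 0.5% formalin (approximately 0.2% formaldehyde). The buffer must be free of BSA, glycine and Tris. Keep the suspension moving overnight at room temperature, wash, and titrate all lots on that one batch. Formalin added after labeling will not recover lost material.

Do not rule out this treatment because the antigen has amines. They probably provide the attachment points that keep it on the cell, and polyclonal reactivity can remain strong.

**Confirmation:** The benefit is not established across polymers. Process several cultures with and without the initial fixation, and adopt it if specific fluorescence rises and stabilizes while unrelated serum and polymer-free cells stay negative. Dot-blot the rinses to look for shed capsule. If fluorescence falls, fix for less time.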